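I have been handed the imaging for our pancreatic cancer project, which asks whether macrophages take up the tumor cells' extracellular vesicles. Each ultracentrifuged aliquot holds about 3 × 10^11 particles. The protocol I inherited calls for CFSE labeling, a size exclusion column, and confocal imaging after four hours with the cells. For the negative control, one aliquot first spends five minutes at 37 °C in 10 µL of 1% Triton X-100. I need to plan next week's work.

My main job is to find out whether that negative control really loses its labeled particles. CFSE reacts with protein amines, and the column only sorts by size. Surviving vesicles, co-pelleted aggregates, or clumps formed during lysis could all give puncta, leaving the control about as bright as the sample. The evidence for this is narrow and the dominant cause is unknown, so I will check our own material.

1. I will start with the detergent supply. For 100 nm vesicles, Triton molecules per lipid are roughly 10^11 × volume in microliters / particle count. Ours comes to about three, which may be marginal. I will pilot 100 µL, giving about thirty, and longer incubations, without assuming that either will work.

2. Most importantly, I will compare treated and untreated eluates by particle counting, fluorescence, and electron microscopy. Bilayers after treatment would mean incomplete lysis. Fluorescent particles without bilayers would suggest aggregates, and I would try a density gradient and check again.

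3. I will run buffer, dye-only, and identically processed unconditioned medium to test autofluorescence, dye carryover, and serum particles. All three could be dark while aggregates from the tumor cells light up my macrophages.

4. I will dose equal eluate volumes from equal starting material, since matching particle counts would cancel the loss I am looking for. A dilution series will show whether I can detect a substantial drop.

5. I will measure fluorescent area above a threshold set from the blanks, excluding large autofluorescent debris. The residual is 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across independent preparations. A nonsignificant difference could still hide a partial reduction.

If the residual is low, I can claim a detergent-sensitive source. If it is high, vesicle uptake remains possible but unproven, and I will write "cell-associated CFSE-labeled material" until I know why.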